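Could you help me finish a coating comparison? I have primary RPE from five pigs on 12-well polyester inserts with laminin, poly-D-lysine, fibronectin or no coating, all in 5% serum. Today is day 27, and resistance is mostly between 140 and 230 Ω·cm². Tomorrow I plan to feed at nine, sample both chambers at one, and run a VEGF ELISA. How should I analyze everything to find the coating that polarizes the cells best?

Your nine-to-one window gives only four hours, which can leave VEGF ratios level or apically skewed on coatings even when polarity is sound. The uncoated group could win misleadingly, so keep the membranes and let BEST1 localization decide.

Tomorrow, record resistance without excluding inserts below 200, as your range is ordinary. Give the membranes 30 minutes in 4% paraformaldehyde and set aside pieces for ZO-1 and actin. Cryoprotect the remainder in 10% and then 20% sucrose, for 30 minutes apiece, followed by 30% overnight at 4 °C. Embed, cryosection transversely at 10 µm, stain BEST1 and nuclei, and photograph at about 63×.

Work out summed BEST1 fluorescence over signal area for each face, then divide the basolateral figure by the apical one. Properly polarized cells exceed one. Rank the five-pig means, and if pig-to-pig variation swamps the differences, choose on resistance, morphology and how reliably cultures grew. Your reserved pieces should show continuous junctions, actin belts and few mesenchymal cells.

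For supporting VEGF data, start a 24-hour collection today and correct for chamber volumes, though coating effects may remain.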